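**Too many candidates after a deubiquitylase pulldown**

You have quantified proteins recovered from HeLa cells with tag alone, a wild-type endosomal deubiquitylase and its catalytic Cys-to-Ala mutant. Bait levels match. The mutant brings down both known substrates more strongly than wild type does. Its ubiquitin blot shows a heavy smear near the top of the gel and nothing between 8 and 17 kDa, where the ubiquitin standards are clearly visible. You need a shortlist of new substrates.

Rank the proteins that exceed the tag control by bait-normalised log2(mutant/wild type), and follow up the highest first. That ranking misleads when free ubiquitin apparently occupies the mutant's active site and keeps substrates out, so that they appear only with wild type. The warning is strong mono- or di-ubiquitin specific to the mutant. Your blot is empty at those sizes, and the smear and improved recovery of known substrates indicate a working trap. Go ahead with the usual shortlist, then confirm binding and test deubiquitylation directly.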